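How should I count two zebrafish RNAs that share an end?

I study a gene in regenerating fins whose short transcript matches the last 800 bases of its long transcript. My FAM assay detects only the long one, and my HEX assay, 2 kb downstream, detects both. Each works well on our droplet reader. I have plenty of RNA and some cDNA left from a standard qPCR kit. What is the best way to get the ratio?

Best answer: Make fresh cDNA using SuperScript IV and just one gene-specific primer, positioned immediately downstream of your HEX amplicon. This can keep regions nearly 3 kb apart on a single strand. Standard kits usually contain hexamers, which scatter one transcript across several cDNAs and erase that connection.

Start with roughly 500 ng of gently extracted, DNase-treated RNA, ideally with an integrity number above 9. Dilute the product so that over 80% of droplets stay empty. Double positives then mostly represent long molecules, and HEX-only droplets represent candidate short ones. Convert each fraction f using −ln(1 − f) for an approximate ratio, and confirm that it survives further dilution.

You may see one-step kits recommended. With Poisson-corrected linkage, they can rival electrophoresis for two regions on purified synthetic RNA, even around 9 kb. Neither route is immune to false fragmentation, though, and differences among labs remain unexplained.

Support for my recipe comes from mammalian material, so test a synthetic long transcript of known integrity in your hands. If possible, also check that depleting the long form spares the short counts.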